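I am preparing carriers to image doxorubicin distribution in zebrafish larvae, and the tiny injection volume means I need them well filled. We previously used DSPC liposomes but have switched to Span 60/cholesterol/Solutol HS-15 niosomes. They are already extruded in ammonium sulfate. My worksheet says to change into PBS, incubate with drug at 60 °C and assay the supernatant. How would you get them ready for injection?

Your 60 °C step is left over from DSPC, whose rigid bilayer needs heat. These niosomes load better without it, apparently because warming discharges their gradient. Give them about an hour with doxorubicin at room temperature, away from light, freshly exchanged into 0.1 M Tris, pH 9.0. Choosing PBS would roughly halve measured entrapment. Part of the uptake is unrelated to the gradient, so assay vesicles with Tris on both sides too, plus a drug-only tube for precipitation. Before injecting, remove free drug, transfer into a physiological buffer and remeasure the dose.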